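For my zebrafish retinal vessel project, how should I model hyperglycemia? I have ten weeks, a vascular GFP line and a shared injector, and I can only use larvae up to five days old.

I'd use glucose immersion, which needs no injector and lets you repeat weekly.

1. Treat from 2 to 5 days post fertilization in E3 at 28.5°C, changing solutions daily to limit bacterial growth.
2. Pilot 55, 110 and 130 mM glucose alongside plain E3 and equimolar mannitol, with 20 larvae each.
3. Confirm raised glucose in lysates of thoroughly rinsed larvae.
4. Fix before your five-day cutoff, isolate the lenses, and measure vessel diameter and branching blind. At this age you're imaging hyaloid vessels, the retinal vessels' precursors.

Allow two weeks for piloting, five for at least three clutches, and three for analysis. Record eye size, since developmental delay can mimic a vascular phenotype. If immersion doesn't raise internal glucose, try a pdx1 morpholino with matched injection controls.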